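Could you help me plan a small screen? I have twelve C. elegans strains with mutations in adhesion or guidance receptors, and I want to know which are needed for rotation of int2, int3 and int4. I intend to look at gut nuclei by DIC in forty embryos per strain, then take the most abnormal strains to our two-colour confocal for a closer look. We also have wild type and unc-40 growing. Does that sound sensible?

Screening by nuclei and confirming the hits is the customary shortcut, but it can discard the mutants you want. Nuclei can settle dorsally and ventrally while their cells stay left and right. Even unc-40, in which hardly any embryo rotates all three rings, looks mildly affected that way. Rechecking hits cannot recover a strain you passed as normal, so use membranes for all twelve.

1. Cross an intestinal membrane reporter and a differently coloured general membrane reporter into every strain, including both controls.
2. Collect stacks at about 395–440 minutes, before movement interferes. Rotation starts near 340 minutes and is slow, so verify the window in wild type.
3. Reslice transversely through each ring. Find your place using the four-cell int1 and the germ-cell-associated int5, which both turn little.
4. Check that int2 has closed as a two-cell ring. Record three or four cells separately as failed intercalation.
5. Mark the midlines at the ventral neurons and at the hypodermis between the dorsal muscle quadrants.
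6. Find both boundaries between the paired cells. Score rotation only when both have shifted the same way, centring one cell dorsally and the other ventrally. Boundaries near the midlines mean no rotation, regardless of the nuclei. A single displaced edge or dorsal interdigitation does not qualify.
7. Record direction by following embryos about every eight minutes from before rotation. Normally the right cell advances beneath the left dorsal muscles, clockwise from the anterior. In unc-40, expect int2 to turn about a third of the time, usually backwards.
8. Compare each ring with stage-matched wild type, allowing for some incomplete controls. Trust your negatives only once your scoring finds nearly universal int3 and int4 failure in unc-40.

The nuclear error rate in your strains is unknown, so no correction factor can rescue the DIC counts. You can measure it by scoring the same rings both ways.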